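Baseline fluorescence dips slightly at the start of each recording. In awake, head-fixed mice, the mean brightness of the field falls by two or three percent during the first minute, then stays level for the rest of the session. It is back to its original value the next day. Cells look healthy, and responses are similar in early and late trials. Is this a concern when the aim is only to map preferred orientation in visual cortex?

No, this is not a concern for mapping preferred orientation. A dip of two or three percent that levels off, recovers overnight and leaves responses unchanged is common in awake imaging. It probably reflects a little bleaching or reversible dimming of the indicator, or the mouse settling after the scanner starts, and you do not need to establish which.

The simplest precaution is to scan for 60 to 90 seconds with a grey screen before the first stimulus, which also lets the mouse adapt to the mean luminance. Present the orientations in shuffled blocks, and calculate dF/F against the second or so before each stimulus, so that slow drift cannot favour any orientation.

Your existing recordings should be fine as they are. If you used a fixed stimulus order and a single baseline for the whole session, just recalculate with a baseline for each trial or drop the first block.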